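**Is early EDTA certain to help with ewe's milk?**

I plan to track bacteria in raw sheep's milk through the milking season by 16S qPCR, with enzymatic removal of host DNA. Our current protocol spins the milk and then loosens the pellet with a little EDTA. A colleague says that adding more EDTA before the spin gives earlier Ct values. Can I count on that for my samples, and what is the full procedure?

No, the gain is unconfirmed for sheep. In raw cow's milk at roughly 4–5 log CFU/mL, with host depletion and modified PowerFood extraction, the larger, earlier dose lowers Ct by close to two cycles relative to a brief pellet treatment. EDTA disperses casein by binding calcium, and ewe's milk is rich in casein, so the cow recipe is a sensible starting point.

1. Stir 3.0 mL of 0.5 M EDTA (pH 8.0) and 2.0 mL TE into 45 mL of unspun milk. This is the important change, and it takes about ten times the EDTA of a small pellet dose.
2. Centrifuge at 13,000 × g for 20 minutes at 4 °C. Lift off the fat and resuspend the pellet in about 1 mL of supernatant.
3. Centrifuge at 16,000 × g for 1 minute and draw off all but 100 µL.
4. Add 880 µL quarter-strength Ringer's solution and 20 µL proteinase K (20 mg/mL). Shake at 350 rpm for 30 minutes at 55 °C.
5. Centrifuge at 5,000 × g for 5 minutes and discard the liquid, which carries released host DNA.
6. Resuspend in 80 µL water, 10 µL 10X DNase buffer with MgCl2 and 10 µL DNase I (1 U/µL). Shake at 350 rpm for 20 minutes at 37 °C, then inactivate at 85 °C for 10 minutes.
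7. Extract, using lysozyme, mutanolysin and proteinase K ahead of bead-beating.

Before the season starts, divide one batch of ewe's milk into six portions. Run three as above and three with your current pellet treatment. If the benefit carries over, the early EDTA portions will cross the threshold sooner. Adopt whichever preparation gives the lower 16S Ct and use it for the entire season.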